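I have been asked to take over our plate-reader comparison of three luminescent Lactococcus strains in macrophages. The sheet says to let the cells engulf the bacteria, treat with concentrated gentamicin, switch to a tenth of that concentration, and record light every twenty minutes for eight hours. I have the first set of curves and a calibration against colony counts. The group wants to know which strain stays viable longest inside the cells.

Before fitting slopes, I need to consider what else could dim these wells. Gentamicin is present throughout the recording, and pinocytosis carries it into macrophages. Even a weak dose could suppress the most sensitive strain first. Reading light instead of colonies does nothing to remove that bias.

I will measure killing of each strain in our medium and choose the lowest concentration that eliminates all three within two hours. After that pulse, I will wash three times and record in antibiotic-free medium, dividing each background-subtracted reading by its post-wash baseline.

The reader also sees bacteria outside the cells, so I need sister wells for plating supernatants and lysates at the start, middle, and end. Supernatant colonies per well must remain a small fraction of lysate colonies. If they climb, I will refresh the medium periodically or shorten the run.

I don't know how large the drug effect is for bacteria that stay in phagosomes, so I will run the old condition alongside. I won't trust a ranking that appears only with gentamicin and follows gentamicin sensitivity.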